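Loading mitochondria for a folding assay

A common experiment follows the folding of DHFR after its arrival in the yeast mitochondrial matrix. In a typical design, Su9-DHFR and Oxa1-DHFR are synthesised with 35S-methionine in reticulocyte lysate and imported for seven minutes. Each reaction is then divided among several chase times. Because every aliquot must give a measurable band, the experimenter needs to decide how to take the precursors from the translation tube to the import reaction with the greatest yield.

Both precursors should stay in their lysate. The tempting alternative is ammonium sulfate precipitation followed by 8 M urea, which spares the mitochondria the work of unfolding DHFR. With these strong presequences, however, that treatment can reduce import, probably because it strips away cytosolic targeting factors. Oxa1 recruits the co-chaperone TOMM34, while the mechanism for Su9 is less clear.

1. Hold each translation undiluted and untreated. Oxa1-DHFR can aggregate within minutes in warm buffer alone. If it must be prediluted, include purified TOMM34 at 3 mg/ml, for which serum albumin is no substitute.
2. Incubate about 50 µg of mitochondria with intact Tom70 per sample in import buffer containing 2 mM ATP and 2 mM NADH, for ten minutes at 30°C.
3. Start import by adding lysate and mixing promptly. Begin at 1% by volume, and vary lysate and mitochondria until loading levels off.
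4. Finish the pulse with nine volumes of ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Remove external protein with proteinase K at 100 µg/ml for 30 minutes on ice, then inhibit the protease. Run a parallel reaction without membrane potential to reveal DHFR that resists digestion without being imported.
6. Divide the protected mature signal by the input precursor signal. Multiply by the ratio of precursor methionines to mature methionines to obtain the efficiency.

Before the chase experiment, compare native and denatured portions of a single translation under the planned pulse conditions. Decide by absolute protected signal, since efficiency alone can conceal precipitation losses. If uptake is weak, centrifuge diluted precursor without mitochondria at 30,000g for 15 minutes to detect aggregates.

Urea remains worth trying for weak presequences, purified proteins and experiments that must bypass unfolding. Presequence length alone does not predict the outcome. Unfamiliar substrates, other translation systems and pulses under five minutes each need their own comparison.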